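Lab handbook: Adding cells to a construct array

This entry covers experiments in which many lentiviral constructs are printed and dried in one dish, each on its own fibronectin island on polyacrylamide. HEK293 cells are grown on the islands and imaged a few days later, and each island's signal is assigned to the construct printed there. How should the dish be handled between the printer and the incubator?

1. Seed at 40% confluence straight onto the fresh, unrinsed print, because rinsing first increases cross-contamination between islands.
2. Give the cells 30 minutes at room temperature to attach.
3. Transfer to 37 °C and 5% CO₂ in the same medium. Leave unattached cells in, since washing them off also increases mixing.
4. Exclude unusually bright or out-of-step sub-regions before averaging, because a few cells can still express a neighbour's construct.
5. Add a rinse only if it beats unrinsed dishes from the same print run.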